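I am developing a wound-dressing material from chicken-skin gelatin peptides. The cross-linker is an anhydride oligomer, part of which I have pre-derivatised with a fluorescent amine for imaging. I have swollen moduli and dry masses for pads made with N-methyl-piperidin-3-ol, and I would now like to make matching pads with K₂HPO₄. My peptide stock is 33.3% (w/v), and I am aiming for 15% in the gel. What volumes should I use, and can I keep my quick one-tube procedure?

You can keep one tube, but the order of addition now matters. Strong phosphate turns gelatin peptide solution white with precipitate. If oligomer is present at that moment, the pad starts setting while its contents are unevenly distributed and ends up weaker. Leaving phosphate until the end invites the same problem.

Pipette 50 µL of 1.74 M K₂HPO₄ into 450 µL of your stock. Agitate thoroughly for a minimum of 30 s, and for as long afterwards as it takes to become completely clear. Do not reduce the base because of the cloudiness, since the amines need it to stay reactive. Finish with 500 µL of 7% oligomer in DMF, give it a 5 s vortex and transfer it straight to the mould. Allow roughly triple your usual gelation time.

I cannot promise that chicken peptides will redissolve equally well, so check before spending labelled oligomer. After washing, compare modulus, water content and salt-corrected dry mass with organic-base pads. Pre-derivatised oligomer may give a lower dry mass even when the mixing was right.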